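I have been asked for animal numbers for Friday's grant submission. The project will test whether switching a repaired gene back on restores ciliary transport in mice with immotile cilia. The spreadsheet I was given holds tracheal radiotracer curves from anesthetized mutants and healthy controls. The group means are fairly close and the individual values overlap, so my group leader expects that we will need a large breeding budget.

Before calculating anything, I need the right effect size. These animals were breathing, and airflow can hold immotile mutants at around four fifths of normal clearance. Even perfect rescue would then gain only about 20 percentage points. I can't remove airflow arithmetically, because its share shrinks as cilia take over.

I'll budget for a terminal endpoint: anesthetic overdose, confirmed death, then immediate tracer delivery and imaging, horizontal at 37°C. Healthy mice should retain most of their clearance and untreated mutants almost none, opening a window of nearly 100 points. Each time point will need its own animals.

I'll express initial slopes as percentages of the euthanized healthy mean. For 80% power at a two-sided 5% level, n per group is approximately 16 × (SD/difference)², which I'll refine with a t-based calculation if n is small. The difference should be the smallest worthwhile transport gain, since partial repair may not restore transport proportionally.

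The SD must come from a pilot under these conditions. Other groups' findings are mixed, so that pilot must also confirm the wider window. Friday's numbers will be provisional.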